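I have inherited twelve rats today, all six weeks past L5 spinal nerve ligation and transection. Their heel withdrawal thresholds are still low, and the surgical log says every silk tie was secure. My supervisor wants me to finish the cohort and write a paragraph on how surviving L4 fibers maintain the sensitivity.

My first instinct is to check that the knots held and credit L4. But axons can sprout above a perfect knot and detour around it, restoring sciatic conduction by two weeks and paw contact by three to four. I'll search ventrally under the microscope, since young regrowth is nearly transparent. As the terminal procedure, I'll sample centrally cut filaments across most of the L5 dorsal root while stimulating the sciatic nerve and probing the heel. Heel responses would show that L5 is back. Without excluding that, my paragraph must name both spared and regenerated fibers as candidates.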